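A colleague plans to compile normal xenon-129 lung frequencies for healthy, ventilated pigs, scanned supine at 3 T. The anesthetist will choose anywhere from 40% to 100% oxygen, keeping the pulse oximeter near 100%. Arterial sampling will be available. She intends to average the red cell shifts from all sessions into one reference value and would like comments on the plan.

Fix one inspired oxygen level for every scan that enters the average, and record arterial oxygen pressure with each. A full oximeter reading does not make sessions equivalent. A pig's red cell shift is about 2 ppm lower on pure oxygen than on 40%, although its arterial blood is saturated on both. As planned, the reference value would partly describe the anesthetist's preferences. Human blood data cannot repair this afterward, because there the shift rises with oxygenation.

If the reference must cover several oxygen settings, check the response first. Ahead of any contrast agent, acquire spectra at 40%, 100% and then 40%, with identical lung inflation and a blood gas before each. Twenty minutes of settling is workable for the first two, while the third waits until oxygen pressure is back at baseline. Report the distance between the red cell and membrane peaks too, since reference drift cannot alter it.

If that distance contracts and then recovers, calibrate against oxygen pressure in these pigs. For the single normal value, proceed with oxygen fixed and stated.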